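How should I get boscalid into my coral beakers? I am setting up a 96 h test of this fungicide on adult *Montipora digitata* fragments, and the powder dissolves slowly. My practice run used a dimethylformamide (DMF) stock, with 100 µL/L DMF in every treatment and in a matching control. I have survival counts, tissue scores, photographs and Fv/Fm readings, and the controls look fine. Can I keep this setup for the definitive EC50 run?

The standard routine is to stay within 100 µL/L and check a solvent control, but your measurements can pass that control while the coral is stressed. Below that limit, DMF can make this species push out its mesenterial filaments, or digestive threads, within four days. Survival, tissue, colour and Fv/Fm may reveal nothing even at fifteen times the limit.

I would drop the DMF, since boscalid dissolves at a few milligrams per litre. Stir excess powder in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour or more, then take the middle 80% with a glass pipette, avoiding particles. That is your highest possible dose, and seawater dilutions give the rest.

Renew at 48 h, or more often if fresh and aged samples show losses above 20%. Report mean measured concentrations if they fall outside 80–120% of nominal.

If you must keep DMF, aim for about 6 µL/L or less, equal across treatments. No dose is proven safe, so compare filament ejection in seawater and solvent controls under a stereomicroscope.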